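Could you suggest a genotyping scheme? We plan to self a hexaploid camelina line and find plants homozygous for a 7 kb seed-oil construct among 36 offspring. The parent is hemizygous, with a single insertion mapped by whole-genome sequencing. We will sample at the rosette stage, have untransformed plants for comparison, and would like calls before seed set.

Extra insertions would be most people's first worry, but your genome sequence answers that.

I'd think harder about judging a product by its migration when close relatives are present, because things that travel together get reported as one. In leaves engineered to make taxadiene, a native compound leaves the chromatography column at nearly the same moment and can pass for extra yield.

Your equivalent is a product from a homeolog, the corresponding site in another subgenome, running where the intact allele should. Primers spanning the insertion site can read cleanly on untransformed DNA, where their perfect match wins, yet amplify a homeolog when your construct interrupts both targets. You would throw out homozygotes as hemizygotes.

Pair a junction PCR with a flanking PCR whose primers end on subgenome-specific bases and enclose other diagnostic differences. Sequence the flanking band from offspring showing both products. Homeolog sequence means a probable homozygote, so redesign until such plants lose the band and hemizygous siblings retain it. About a third of carriers should be homozygous. If none is, despite on-target reads, suspect an abnormal insertion and switch lines.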